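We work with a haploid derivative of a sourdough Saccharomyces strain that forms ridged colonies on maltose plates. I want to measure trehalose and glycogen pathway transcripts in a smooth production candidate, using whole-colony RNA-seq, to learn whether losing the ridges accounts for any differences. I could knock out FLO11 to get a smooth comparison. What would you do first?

I would knock out CIS3 as well, in separate strains, and run a small pilot. In F45 yeast grown on glucose YPD, either deletion gives smooth colonies, but cis3Δ stays close to the parent in expression while flo11Δ departs widely. Relying on flo11Δ there overestimates what visible smoothness causes. Your background and sugar are different, so treat this as a risk to test.

Grow two independent isolates per deletion next to the parent on maltose. Measure your storage genes plus FLO11, TEC1, MGA1 and FLO10 by replicated RT-qPCR. You'll need a different control if cis3Δ keeps its ridges or most of its FLO11 transcript disappears.

Otherwise, provided both deletions are smooth, compare their profiles. Agreement means either will do for the genes tested. Disagreement tells you the choice matters, though it can't distinguish signaling feedback from altered packing, whose effects cis3Δ might underestimate. Send both deletions for sequencing in either case, and where they differ, start by estimating the effect of ridge loss from the one that more closely resembles the parent.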